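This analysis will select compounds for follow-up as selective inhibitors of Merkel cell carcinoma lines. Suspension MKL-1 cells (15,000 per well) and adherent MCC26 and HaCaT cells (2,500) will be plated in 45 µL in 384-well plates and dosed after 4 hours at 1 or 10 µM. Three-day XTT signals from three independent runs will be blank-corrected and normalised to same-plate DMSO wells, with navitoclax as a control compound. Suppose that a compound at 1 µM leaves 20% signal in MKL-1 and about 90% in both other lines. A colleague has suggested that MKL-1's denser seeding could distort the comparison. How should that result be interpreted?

Let's imagine that this hit fails at follow-up, although the blanks, DMSO wells and navitoclax looked fine. What could we have missed? Normalisation removes differences in baseline signal, but cannot reveal whether density changed sensitivity. We would need sixfold denser seeding to turn roughly 90% signal into 20%. Yet more cells usually mean less drug per cell and more mutual protection, which would understate the effect. Crowding could sensitise cells through nutrient depletion, but about 330,000 cells per mL is ordinary for small, slow-growing MKL-1. Density is an unlikely explanation.

Next we ask whether XTT misled us. It reports reducing activity, so metabolic suppression can resemble killing, and confluent adherent wells can conceal modest inhibition. Hiding an effect as large as that in MKL-1 would take severe saturation, which we have no particular reason to expect. A dose-response with cell counts would settle this during follow-up.

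We should therefore read this as a real MKL-1-selective hit at 1 µM and advance it, without repeating the screen at matched densities. We cannot yet call it cytotoxic or selective for Merkel cell carcinoma generally, since MCC26 was spared. Testing more lines will show whether sensitivity follows MKL-1's virus-positive, neuroendocrine character.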